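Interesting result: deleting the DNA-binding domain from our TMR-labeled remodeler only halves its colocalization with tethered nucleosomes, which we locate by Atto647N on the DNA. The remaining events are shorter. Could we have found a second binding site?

Possibly, but the likeliest explanation is that known contacts remain. Remodeler ATPase domains bind nucleosomal DNA themselves, and many also engage the H4 tail or acidic patch. Fewer, shorter events are what you'd expect after removing one anchor.

I'd work through it in this order:

1. Measure chance colocalization in your existing movies using nucleosome-free positions. If event rates and lifetimes match, you're seeing surface sticking and need better passivation.
2. Compare arrival rates and dwell times separately, accounting for concentration and labeling efficiency. Similar arrivals with shorter dwells suggest that the deleted domain mainly stabilizes binding. Use faster frames if events last only two or three.
3. Test the mutant on naked DNA and nucleosomes side by side. Equal binding points toward the motor's DNA contacts, while a nucleosome preference suggests recognition of histones or wrapped DNA. Your Atto647N only reports DNA, so confirm that the tethers retain octamers, ideally with a labeled histone.
4. If binding is equal, also check the dye. Some DNA dyes attract protein labels, which step 1 would miss, though your pair may be fine. Put a unique restriction site in the labeled primer, then map, cut and wash before adding protein, since bleaching leaves remnants attached. Fewer events than on uncut tethers would implicate the labeled end.
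5. If it prefers nucleosomes, try H4 tail deletion and acidic patch mutants, or LANA peptide as a patch competitor. Also compare no nucleotide with ADP and ADP beryllium fluoride, since changing lifetimes would implicate the motor.

If the known contacts don't explain it, use crosslinking mass spectrometry to find candidates. I'd claim a second site once mutating that region reduces the residual binding in a protein that is still properly folded.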